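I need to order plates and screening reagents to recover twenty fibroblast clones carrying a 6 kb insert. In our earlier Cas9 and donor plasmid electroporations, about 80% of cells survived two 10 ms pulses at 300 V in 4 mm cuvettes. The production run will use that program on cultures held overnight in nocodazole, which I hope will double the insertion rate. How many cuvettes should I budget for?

A budget built on 80% survival could leave you far short of clones. Arrested fibroblasts tolerate pulses poorly, so expect 300 V to kill most, with little extra knock-in among survivors.

Pilot two alternatives: a 15-hour arrest pulsed at 250 V, and untreated cells pulsed normally with 70 µg/ml nocodazole in the cuvette. The latter may roughly quadruple apparent knock-in. Include DMSO controls, because support comes from one reporter system and laboratories disagree. Then divide twenty by the junction-confirmed clones per cuvette from the better route, and round up generously.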